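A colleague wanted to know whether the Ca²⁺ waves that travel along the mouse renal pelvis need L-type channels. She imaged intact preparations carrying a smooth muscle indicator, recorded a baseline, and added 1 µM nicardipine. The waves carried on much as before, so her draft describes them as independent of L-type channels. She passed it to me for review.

Dihydropyridines can disagree in this tissue: at 1 µM, nicardipine can spare waves that isradipine makes undetectable. Her waves might rely on Cav1.3, an L-type channel less sensitive to these drugs than Cav1.2. Simply switching to isradipine would leave doubt, because it also inhibits T-type channels. She should give separate preparations nicardipine, isradipine or the selective T-type blocker TTA-A2 in tenfold steps from 1 nM to 10 µM, alongside time-matched vehicle, and compare frequency and propagation. Submicromolar suppression by both dihydropyridines would support L-type dependence, but surviving waves cannot establish independence.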